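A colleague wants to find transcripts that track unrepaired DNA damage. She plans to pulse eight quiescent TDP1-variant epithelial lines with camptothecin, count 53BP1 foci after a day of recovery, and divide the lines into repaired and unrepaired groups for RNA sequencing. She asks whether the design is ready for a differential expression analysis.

The expression contrast will only be as good as the group assignments, and foci can put a badly damaged line in the repaired group. In quiescent RPE-1 cells, TDP1 H263A sheds most of its camptothecin-induced foci within a day, while H493R retains them. Neutral comets, at a twofold higher dose, show H263A to be the more defective. Its residual breaks might be poorly signalled. A line like that among her repaired samples would blur the very difference she wants to find.

Before making libraries, she should treat all eight lines, wild type and empty vector with one camptothecin dose in the culture format intended for sequencing. She should score foci and neutral comets in untreated cells, at washout and 24 hours later, comparing each line's tail moment with its own baseline. The lines that lose their foci are the most important to include. Adding γH2AX is unlikely to help, since it marks the same spots.

She can keep the assignments on which both assays agree. Any line with lingering tails goes into the unrepaired group, however clean its nuclei look.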